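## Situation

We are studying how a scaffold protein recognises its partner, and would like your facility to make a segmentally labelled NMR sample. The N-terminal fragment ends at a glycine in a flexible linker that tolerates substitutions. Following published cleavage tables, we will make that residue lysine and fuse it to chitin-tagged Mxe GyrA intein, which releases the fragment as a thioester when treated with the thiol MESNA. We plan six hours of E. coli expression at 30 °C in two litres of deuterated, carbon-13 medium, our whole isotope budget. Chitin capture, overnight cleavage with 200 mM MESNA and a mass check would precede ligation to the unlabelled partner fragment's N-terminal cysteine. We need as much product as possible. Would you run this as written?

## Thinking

With the whole isotope budget in one culture, the question is where material could be lost beyond recovery. The substitution is unlikely to harm recognition, since the linker tolerates changes. Lysine thioesters generally ligate well, and although the side chain can attack the thioester, it is mostly protonated near neutral pH. Slow MESNA cleavage would be a nuisance, but uncleaved protein stays on the resin for another attempt.

All of that presumes the fragment is still attached to the intein when you harvest. Is it? The intein forms the thioester by itself, and MESNA merely intercepts it. A junction residue that favours cleavage may therefore also favour attack by water or cellular thiols during six hours at 30 °C. Any fragment released inside the cells has no chitin tag, so it would leave in the flow-through, probably as the unligatable acid. You could see strong expression and a well-loaded column, yet recover little labelled product. Your mass check would come too late.

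Against this, Mxe GyrA often behaves well, and the tables support lysine. However, those values come from other fusion proteins under other growth conditions, and premature cleavage with this intein is known to depend on the attached sequence and temperature. I cannot say that your construct will suffer badly, but the risk is substantial enough that I would not stake two litres on the tables. A slower junction, possibly your native glycine, could yield more simply by surviving expression.

So I would not run it as written. We would first grow small unlabelled minimal-medium cultures of the lysine and glycine versions, comparing your schedule with overnight induction at about 18 °C. Gels of whole cells at harvest would show intact precursor against free intein, and your planned cleavage and mass check would give the thioester recovered per volume of culture. Because deuteration slows growth, these inductions should last as long as the labelled one will. The isotopes then go to whichever combination delivers the most thioester, including your original one if it holds up.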